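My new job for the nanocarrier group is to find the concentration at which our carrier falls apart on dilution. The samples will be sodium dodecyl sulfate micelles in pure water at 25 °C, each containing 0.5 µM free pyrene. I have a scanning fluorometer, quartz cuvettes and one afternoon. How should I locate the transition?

Excimer emission is a common nuisance, but there is too little pyrene here for it to matter much. I would, though, be reading a carrier's integrity from the polarity around a dye. That can mislead when the intact carrier already looks like water to the probe. Pyrene end-labelled poly(ester amide) particles start near 0.61 in I_III/I_I, perhaps because their labels are hydrated, and degradation sends the ratio up and sometimes partly down again.

My probe is untethered, and my carrier is a textbook micelle that shelters pyrene among hydrocarbon tails. Dilution releases it into water and creates no polymer fragments. The conventional reading applies, so the ratio will fall as the micelles disappear.

I'll prepare a dozen solutions from 1 to 20 mM surfactant, holding pyrene constant, and let them equilibrate. I'll excite near 335 nm, divide the third emission band by the first, and plot that against concentration. The sharp transition, expected near 8 mM, is the value to report.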